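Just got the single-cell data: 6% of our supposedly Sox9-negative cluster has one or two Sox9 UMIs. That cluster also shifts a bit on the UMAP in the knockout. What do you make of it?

Most likely it's ambient RNA, and a small UMAP shift alone means little. Low real expression can look the same, though.

Compare the cluster's Sox9 with the level predicted from empty droplets and with other negative clusters at similar depth, separately for each genotype. If other markers of your Sox9-high cells come along, run SoupX or CellBender and check for doublets. Loss in the knockout won't settle it, because ambient Sox9 can fall too.

Test the shift by pseudobulk differential expression across biological replicates, checking batch and depth. If Sox9 is at background and nothing changes reproducibly, carry on. If either holds up, use RNAscope in control tissue, including an earlier stage, to help distinguish a direct effect from a response to neighboring cells.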